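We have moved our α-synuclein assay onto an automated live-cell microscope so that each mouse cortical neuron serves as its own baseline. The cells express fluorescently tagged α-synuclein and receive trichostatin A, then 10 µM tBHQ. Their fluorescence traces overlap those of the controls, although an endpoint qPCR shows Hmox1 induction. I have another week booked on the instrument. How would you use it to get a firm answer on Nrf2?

Overlapping traces alongside induced targets can come from tBHQ itself. At about 10 µM it begins to stress cortical neurons, whose antioxidant defences are weak. Oxidative stress promotes aggregation and might mask what Nrf2 achieves, though that link has not been proved. Tracking more cells would leave this problem in place.

Spend the first days selecting a compound. Expose astrocytes and, separately, astrocyte-free neurons to CDDO-TFEA (5, 50 and 250 nM) or tBHQ (1, 10 and 50 µM) for 8 hours. Read Nrf2 activity from astrocyte Srxn1, because neurons repress Nrf2. Read stress from neuronal Jun, and count survivors at 24–48 hours. Among doses that induce Srxn1 equally well, take one that leaves Jun and survival unchanged. This usually points to 250 nM CDDO-TFEA, but verify it under your illumination.

Then image through 8 hours of 1 µM trichostatin A and 24 hours of that activator. Include vehicle, single-drug and Nrf2-knockout wells. Accumulation should fall only in wild-type neurons given both drugs.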